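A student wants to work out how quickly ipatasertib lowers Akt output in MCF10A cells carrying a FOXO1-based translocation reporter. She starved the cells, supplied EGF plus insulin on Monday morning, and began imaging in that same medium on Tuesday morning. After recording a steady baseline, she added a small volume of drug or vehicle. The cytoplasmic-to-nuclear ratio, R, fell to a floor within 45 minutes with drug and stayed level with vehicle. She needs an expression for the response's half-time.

The ratio reflects a balance between phosphorylation-driven export and nuclear import. For about an hour after starved cells receive EGF plus insulin, some export is independent of Akt. Here stimulation occurred a day earlier, so that transient has passed and the first frames after drug addition are usable.

The total fall is R_baseline − R_floor, so the fraction remaining is F(t) = [R(t) − R_floor] / [R_baseline − R_floor]. Read the half-time where F reaches 0.5. It includes the time needed for drug entry, reporter dephosphorylation and import.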